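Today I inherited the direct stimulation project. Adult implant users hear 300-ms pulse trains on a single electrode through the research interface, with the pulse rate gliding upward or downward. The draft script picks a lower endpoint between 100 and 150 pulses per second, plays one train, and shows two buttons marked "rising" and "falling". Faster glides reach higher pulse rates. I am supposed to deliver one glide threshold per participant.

What else could drive those buttons? Faster pulse trains sound higher, and people tend to call high sounds "rising". Randomizing the endpoint won't stop them. My steepest falls start highest, so they could be mislabeled more often than gentler ones. A constant bias term can't repair that, because the pull changes with the stimulus.

I need overall height to be equal across the choices. I'll draw one base per trial and build both glides between base and base × 2^(0.3 × glide rate in octaves/s). I'll play either as the reference, then a copy and a reversal in shuffled order, with 300-ms gaps, and ask which differed. Loudness must stay similar, or an oddly loud train will attract answers.

I'll fit each target direction with a Weibull curve against log glide rate, allowing generous lapses, and take threshold where the inverse-normal transforms of the two accuracies sum to 0.77.

I'm borrowing from limited acoustic evidence, so I'll check for opposite accuracy slopes against base and for deteriorating steep falls. I can claim discrimination from this, but not that anyone hears direction.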